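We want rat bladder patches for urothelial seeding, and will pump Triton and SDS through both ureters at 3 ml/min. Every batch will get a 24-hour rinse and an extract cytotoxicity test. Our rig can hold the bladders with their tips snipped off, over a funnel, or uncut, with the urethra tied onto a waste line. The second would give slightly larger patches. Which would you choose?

Most people would worry about leftover SDS killing the cells, but your rinse and extract test cover that. I'd look at outlet resistance, which differs between your mounts. A pump keeps delivering however hard it is for liquid to leave, so a compliant vessel with a tight drain balloons and becomes a slowly flushed reservoir.

The uncut bladder would be that vessel. One might hope that distension would help detergent penetrate, but in this preparation it leaves two to three times the DNA, thins the wall, and strips much of the collagen and glycosaminoglycan. The likely reasons, still unconfirmed, are mechanical damage and DNA settling out of the pooled fluid. You would gain a little area and seed your cells on poorer material.

Use the funnel. Cut off the apex, feed the ureters through 26-gauge needles, and keep the opening clear of the funnel wall so that nothing obstructs it. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours before your rinse. Check at each solution change, and if a bladder is rounding up, unblock or extend the cut.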